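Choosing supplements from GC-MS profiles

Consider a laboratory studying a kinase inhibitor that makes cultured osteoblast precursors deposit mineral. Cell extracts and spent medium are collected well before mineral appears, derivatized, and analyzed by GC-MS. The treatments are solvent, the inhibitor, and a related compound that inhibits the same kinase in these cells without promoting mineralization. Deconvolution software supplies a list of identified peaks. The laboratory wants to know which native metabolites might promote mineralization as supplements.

Select by treatment pattern, whatever the size or sign of the change. The best candidates shift with the mineralizing inhibitor relative to both controls, while its relative leaves them at solvent levels. Sorting by accumulation favors incidental responses and loses signals that cells deplete by secretion. Because deconvolution can miss dilute compounds, integrate each candidate's quantifier ion at its retention time in the raw medium chromatograms, with no minimum intensity. Advance those that increase, without rejecting undetected ones. Precedent is sparse, and decreases may merely reflect consumption, so test each exact compound in a dose series.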